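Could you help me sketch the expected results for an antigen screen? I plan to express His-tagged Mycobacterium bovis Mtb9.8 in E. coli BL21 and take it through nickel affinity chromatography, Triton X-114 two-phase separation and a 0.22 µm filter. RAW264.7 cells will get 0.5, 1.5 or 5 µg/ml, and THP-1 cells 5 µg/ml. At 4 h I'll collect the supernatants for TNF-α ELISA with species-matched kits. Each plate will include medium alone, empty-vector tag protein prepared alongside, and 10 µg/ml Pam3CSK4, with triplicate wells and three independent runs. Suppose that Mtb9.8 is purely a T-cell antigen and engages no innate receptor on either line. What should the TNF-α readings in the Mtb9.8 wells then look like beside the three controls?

If Mtb9.8 engages no innate receptor, and there are no T cells in the wells, any extra TNF-α must come from something travelling with it. So let's estimate what we carry over.

Endotoxin comes first. A nickel eluate might hold roughly 10,000 to 100,000 EU/mg, and the usual two or three Triton X-114 rounds can bring that to around 10 EU/mg or less. At 5 µg/ml, we would add about 0.05 EU/ml, or 5 pg/ml. RAW264.7 cells start responding at roughly tens to hundreds of pg/ml, and undifferentiated THP-1 cells are less sensitive. We therefore have a modest margin, although a single extraction could leave enough to erase it. Bacterial lipoproteins also partition into the detergent.

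Could leftover detergent injure the cells? If we retain roughly 0.02% in a 1 mg/ml stock, the 200-fold dilution gives 0.0001%, about a hundredth of the concentration at which micelles form. That should matter only if the stock is very dilute. Timing is comfortable too, since TNF-α secretion starts within an hour or two.

We should sketch Mtb9.8 level with the tag control and close to medium, with no appreciable dose trend. RAW264.7 will have a measurable baseline, while THP-1 may sit near the detection limit. Saturating Pam3CSK4 should stand far above both, at roughly nanograms per ml in RAW264.7 and usually less in THP-1. This assumes thorough extraction, so we should measure endotoxin in both protein stocks, which need not retain equal amounts.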